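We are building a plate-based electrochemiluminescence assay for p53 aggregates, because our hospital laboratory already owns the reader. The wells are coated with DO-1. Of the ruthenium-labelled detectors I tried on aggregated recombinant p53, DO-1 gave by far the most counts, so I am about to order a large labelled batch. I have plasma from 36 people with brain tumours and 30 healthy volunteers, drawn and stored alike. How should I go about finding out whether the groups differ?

Hold the order until you have tried the detectors on plasma. Normal p53 assembles into dimers and tetramers, which can bind the DO-1 coating with one subunit and labelled DO-1 with another. This is the likely reason healthy plasma reads high with that pairing, and changing the readout does nothing to prevent it. Your recombinant screen rewarded brightness without testing rejection of normal p53.

Keep the coating and label some PAb240, whose epitope is hidden in correctly folded p53. Split at least ten patient samples and ten volunteer samples between the two detectors, with blanks for each. Compare the overlap between groups and the distance of the volunteers from the blank. Buy the detector that gives clear separation and low volunteer readings. Expect that to be PAb240, even if its counts are several times lower.

Check that patient signals exceed the blank mean plus 2.5 standard deviations, since your reader may be less sensitive than a digital assay. PAb240 also binds unfolded monomers, so confirm aggregates by imaging, and do not interpret a high reading as evidence of a TP53 mutation or a particular tumour type.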